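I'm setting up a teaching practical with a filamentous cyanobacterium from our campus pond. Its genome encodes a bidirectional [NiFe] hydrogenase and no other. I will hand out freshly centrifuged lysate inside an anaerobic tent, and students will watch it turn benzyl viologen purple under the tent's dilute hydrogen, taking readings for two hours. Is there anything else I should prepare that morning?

Prepare a desalting column and fresh reduced glutathione, because plain lysate may stop reducing the dye early in the session, even inside the tent. Rinse a 5 mL column with 25 mL of anoxic buffer, load 0.5 mL of lysate, and collect the protein in about 2.5 mL. Still working anoxically, dilute to 0.5 mg/mL with glutathione at 2.5 mM final. Desalting tends to speed the reaction, and the thiol helps it last. Your isolate is untested, so rehearse with plain, desalted, and fully treated portions of one lysate.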